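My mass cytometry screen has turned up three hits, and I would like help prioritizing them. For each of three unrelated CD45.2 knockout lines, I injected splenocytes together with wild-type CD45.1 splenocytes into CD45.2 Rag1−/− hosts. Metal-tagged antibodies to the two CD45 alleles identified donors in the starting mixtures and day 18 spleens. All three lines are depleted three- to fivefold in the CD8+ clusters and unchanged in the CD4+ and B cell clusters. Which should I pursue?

None qualifies as a hit yet. Whatever instrument counts them, normal CD45.2 CD8+ cells can trail CD45.1 competitors by two- to tenfold in these hosts, with CD4+ and B cells unaffected. All three lines could simply share that handicap.

Put a wild-type CD45.2 arm into each run, preferably from littermates, with the same competitors, recipients, sex, dose and endpoint. Pool the CD8+ clusters and calculate each animal's log2 change in CD45.2/CD45.1 from input. Rank lines by their mean difference from that arm, with confidence intervals. Data on the handicap are sparse, so measure it each time.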